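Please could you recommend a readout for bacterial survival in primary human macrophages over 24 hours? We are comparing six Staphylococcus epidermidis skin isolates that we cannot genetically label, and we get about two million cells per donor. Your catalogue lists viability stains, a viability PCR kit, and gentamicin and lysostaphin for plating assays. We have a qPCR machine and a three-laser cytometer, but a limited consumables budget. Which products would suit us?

I recommend lysostaphin or gentamicin protection followed by CFU plating, and would buy gentamicin first if your isolates are susceptible. Plating is cheap, needs no labels and measures culturable survivors directly.

1. Test killing of all six isolates in your culture medium. Gentamicin resistance is common in S. epidermidis, while lysostaphin works less reliably than against S. aureus. Choose one regimen that kills all six.
2. Seed 100,000 macrophages per well in 48-well plates for larger yields, or preferably 40,000 in 96-well plates. At 40,000, six isolates in triplicate at two times need 1.44 million cells.
3. Infect at an MOI of about 5 for 30 to 60 minutes without antibiotics. Disperse clumps and plate each inoculum.
4. Wash, apply 100 µg/ml gentamicin for one hour, wash three times and harvest the baseline. Keep the remaining wells antibiotic-free, because macrophages take up gentamicin and even a low dose may make the more sensitive isolates look like poor survivors.
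5. At 24 hours, plate the supernatants, then wash, lyse in 0.1% Triton X-100 and spot dilutions on tryptic soy agar. Report survival relative to each isolate's baseline, checking for macrophage loss.

Check in a pilot that supernatant counts stay well below lysate counts. If regrowth persists despite medium changes, use the lowest gentamicin dose that controls it, and confirm isolate differences in a shorter, drug-free run.

If any isolate resists gentamicin, pilot lysostaphin at 20 to 50 µg/ml. I would skip viability stains, since host debris complicates bacterial cytometry. Viability PCR is worth adding only if you suspect nonculturable survivors, as it needs optimisation and can count dead bacteria.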